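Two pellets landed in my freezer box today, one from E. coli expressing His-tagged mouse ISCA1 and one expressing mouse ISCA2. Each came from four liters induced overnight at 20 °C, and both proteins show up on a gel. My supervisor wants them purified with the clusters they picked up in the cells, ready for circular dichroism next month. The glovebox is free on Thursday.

Putting both through the box would be convenient, but it could cost me the ISCA1. That protein can precipitate anaerobically, whereas in air it can stay soluble with most of its [2Fe–2S] cluster present and transferable. So ISCA2, which does well in the box, gets Thursday's slot. ISCA1 starts in the cold room with Ni-NTA, then trial gel filtration and freeze–thaw on a portion.

The precipitation is unexplained, and other groups' experience varies. I'll check by taking half the ISCA1 pellet into the box with the same buffers.

If both halves give protein, I need to overlay their absorption spectra before counting milligrams, since air can alter or relocate a cluster without removing it. A mismatch sends me back to anaerobic purification. With a match, I'll take the lower of iron and sulfide per monomer, multiply by half the moles of soluble monomer, and keep the route that yields more.

If only the cold-room half survives, I'll request Mössbauer spectra of induced and uninduced ⁵⁷Fe-grown cells to confirm that [2Fe–2S] was there before lysis. Any later transfer experiments still belong in the box.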